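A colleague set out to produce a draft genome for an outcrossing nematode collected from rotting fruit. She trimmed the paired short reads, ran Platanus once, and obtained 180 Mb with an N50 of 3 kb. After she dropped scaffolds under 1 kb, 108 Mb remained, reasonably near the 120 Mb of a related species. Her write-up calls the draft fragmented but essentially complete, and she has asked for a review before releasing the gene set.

Map the reads back to the unfiltered draft and see whether the worm's heterozygosity is still visible. In diploids with about 1% heterozygosity or more, a shattered assembly can carry alleles as separate fragments. Reads then align to their own allele, lowering both depth and SNP density. The draft may swell by half while omitting real sequence, so a plausible size after filtering does not establish completeness. I recommend this procedure.

1. Obtain the expected heterozygosity and haploid size from the raw k-mer spectrum.

2. Remove duplicates from the mapped reads, call variants, and divide the SNP count by assembly length. A low value in an oversized draft indicates expansion.

3. Repeat for several assembler settings, including adjacent k-mer steps. One small change can cause or cure the failure, even in Platanus. Record lengths at 200 bp and 1 kb cutoffs, distrusting sharp shrinkage like hers. Keep a contiguous draft that agrees with the spectrum.

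4. If a trusted assembly of this species exists, align to it and calculate the expanded fraction as [A − R(1 − m)]/A. Here A is draft length, R is reference length, and m is the fraction of reference missing.

5. Count predicted genes without transcript or protein support, which can multiply in shattered drafts. Low BUSCO duplication is no reassurance, because broken copies may score as fragmented or missing.

6. Compare important families with the best draft at 98% identity, counting each reference base once, and relax to about 80% for collapsed paralogs. Extra length with less depth and heterozygosity suggests expansion, and the opposite suggests collapse. Low depth with high heterozygosity may mean both, so examine repeats.

7. Test functional enrichment between drafts with the same 1 kb cutoff and false-discovery correction. Significant differences are artifacts. Even contiguous drafts can have them, and expansion and collapse can cancel in total length.

The evidence for these effect sizes is narrow, so her own reruns must establish which settings fail.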